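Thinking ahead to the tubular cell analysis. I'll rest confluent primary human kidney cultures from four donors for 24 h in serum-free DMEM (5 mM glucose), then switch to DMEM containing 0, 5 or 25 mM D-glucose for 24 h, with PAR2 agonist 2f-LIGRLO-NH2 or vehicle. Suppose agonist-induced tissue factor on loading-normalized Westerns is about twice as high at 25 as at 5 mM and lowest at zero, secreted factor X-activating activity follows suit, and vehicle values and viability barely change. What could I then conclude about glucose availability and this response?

The first question is whether the nominal glucose concentrations last. As a rough estimate, a confluent culture has 100,000 cells and 0.2 ml of medium per square centimetre, giving 1 µmol of glucose at 5 mM and 5 µmol at 25 mM. Consumption of 0.1 to 0.3 pmol per cell per hour would remove about 0.25 to 0.7 µmol in 24 hours. The 5 mM cultures could therefore finish at roughly 1.5 to 4 mM, while the 25 mM cultures remain above 20 mM. Fresh medium at the switch makes exhaustion during the early hours of tissue factor induction unlikely, but later synthesis could be limited. This would still be an effect of glucose availability, although it matters if 5 mM is presented as sustained normoglycaemia.

Osmolality also differs, by about 20 mOsm/kg between 5 and 25 mM, or roughly 6 percent. That modest change would have to double the agonist response while leaving basal expression untouched. It also poorly explains the drop from 5 mM to zero, where the difference is under 2 percent. An osmotic contribution is possible but unlikely to dominate, and 5 mM glucose plus 20 mM mannitol would test it.

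At zero glucose, energy supply and glycosylation may limit production even in viable cells. That would be a route for the dependence on glucose, and it could not alone explain the difference between 5 and 25 mM. The parallel activity measurements also make altered antibody recognition an unlikely explanation.

The supported conclusion is that glucose availability modulates PAR2-agonist-induced tissue factor production and release of factor X-activating activity in these cultures, with little basal effect. Starting at 25 mM roughly doubles the response relative to 5 mM, and withdrawal blunts it. A narrower claim about hyperglycaemia versus maintained normal glucose would need spent-medium measurements or replenishment, and the mechanism remains open.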